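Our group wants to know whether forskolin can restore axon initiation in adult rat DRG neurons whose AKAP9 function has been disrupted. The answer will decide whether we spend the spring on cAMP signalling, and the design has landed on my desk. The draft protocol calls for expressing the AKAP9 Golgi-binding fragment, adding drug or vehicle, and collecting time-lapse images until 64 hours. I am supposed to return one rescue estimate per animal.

A rescue estimate needs a baseline of healthy neurons that cannot initiate, and the draft will not give me one. The fragment is fine for measurements at 24 to 36 hours, but it erodes viability over longer periods. A drug that merely kept cells alive could look like a rescue, while a real bypass could be hidden by death.

I will therefore build the baseline with CRISPR. Freshly dissociated cells will receive membrane GFP and BFP-marked Cas9 carrying either an AKAP9 guide or a non-targeting guide, at 0.5–1 µg per plasmid. Each population gets drug or vehicle, making four groups. Knockout should take effect in time, although support for the depletion timing is slim, so I will stain AKAP9 and GM130 at 48 hours in all four.

I will image every 15 minutes between 24 and 64 hours and score blind. For each rat, initiation is the number of initiating neurons divided by viable, initially axonless neurons. Rescue is the drug-minus-vehicle difference in knockout cells, viewed beside the same difference in controls. I will interpret it only if survival is similar throughout.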